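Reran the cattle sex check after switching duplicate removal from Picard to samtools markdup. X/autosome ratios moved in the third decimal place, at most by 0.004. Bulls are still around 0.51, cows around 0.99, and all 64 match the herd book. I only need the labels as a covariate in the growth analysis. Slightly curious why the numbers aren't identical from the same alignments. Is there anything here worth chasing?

There's nothing worth chasing. A shift of 0.004 is less than 1% of the gap between your bulls and cows, and all 64 labels match the herd book.

The two tools use slightly different rules for defining duplicates, choosing which copy to keep and handling cases such as supplementary alignments. They therefore retain slightly different reads from the same alignments, which nudges the ratios.

Note which tool and version you used, and carry the labels into the growth analysis.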